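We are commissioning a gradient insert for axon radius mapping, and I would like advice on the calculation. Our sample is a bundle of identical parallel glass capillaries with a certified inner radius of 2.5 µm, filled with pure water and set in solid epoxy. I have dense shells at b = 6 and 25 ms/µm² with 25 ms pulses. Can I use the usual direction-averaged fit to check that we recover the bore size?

Fit the direction-averaged signal as planned, using water's diffusivity D₀ at the sample temperature. With noise-corrected, normalized means SM, take y = √b·SM and r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where κ = 7γ²G²δ/(48D₀) follows from your pulse amplitude G and duration δ.

In tissue, glia can inflate this radius, so one would compare it with a spherical-variance estimate before calling it axonal. Your only visible water lies inside identical cylinders, so that extra compartment is absent. Compare the result directly with the certificate, and repeat the scan to measure precision.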